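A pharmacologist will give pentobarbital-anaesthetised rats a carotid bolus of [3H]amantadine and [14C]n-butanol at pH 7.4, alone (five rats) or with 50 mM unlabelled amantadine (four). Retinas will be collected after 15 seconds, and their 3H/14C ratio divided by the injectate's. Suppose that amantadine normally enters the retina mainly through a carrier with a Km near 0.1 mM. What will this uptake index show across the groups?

Your index compares amantadine extraction with that of freely diffusing butanol during essentially one pass through the eye, so it largely corrects for how much of the bolus arrives. The tracer alone should be well below the Km and have full use of the carrier. At 50 mM, the unlabelled drug is at 500 times the Km, leaving about 0.2% of the carrier-mediated tracer clearance. Even if mixing with blood diluted the bolus tenfold, that route would still be about 98% inhibited.

The main concern is that so much drug could change uptake without competing for anything. As the hydrochloride, it adds roughly 100 mOsm/kg, making the bolus about a third hypertonic unless you compensate. Osmotic opening of a vascular barrier generally takes solutions well above 1,000 mOsm/kg applied for tens of seconds, whereas this mild excess passes in a few seconds. Any leak would also tend to raise amantadine entry, which is the opposite of competition. Changes in blood flow affect both tracers and should largely cancel. Neither effect is likely to rival the near-complete loss of the main entry route.

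Amantadine is also an amphiphilic weak base, so it could perturb membranes or reduce trapping in acidic organelles. With such a brief exposure and collection at 15 seconds, though, the measurement mainly reflects entry, and these effects should be secondary. With a pKa near 10.5, only about 0.1% is uncharged at pH 7.4, and that fraction stays the same in both pH-matched injectates.

You should see a clearly lower uptake index in the four rats given 50 mM amantadine than in the five given tracer alone. It will fall to a nonzero floor set by passive diffusion and label remaining in the vessels, plausibly half the control value or less, as a rough estimate. The drop is reasonably read as saturation of the carrier, although a single concentration cannot give you its Km.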